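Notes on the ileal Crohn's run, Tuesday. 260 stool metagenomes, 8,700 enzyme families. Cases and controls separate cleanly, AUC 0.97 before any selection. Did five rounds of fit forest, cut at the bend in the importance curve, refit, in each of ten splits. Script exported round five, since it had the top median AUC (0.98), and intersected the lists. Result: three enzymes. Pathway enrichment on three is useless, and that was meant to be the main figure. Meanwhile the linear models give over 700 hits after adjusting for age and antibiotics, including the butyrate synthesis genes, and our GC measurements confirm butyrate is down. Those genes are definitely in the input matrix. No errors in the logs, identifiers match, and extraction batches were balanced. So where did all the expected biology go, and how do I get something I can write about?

Your selection procedure almost certainly threw the biology away. Each cut at the bend keeps only the top of the curve, and you did that five times. When classes separate this easily, a few enzymes can classify well even when hundreds differ, so AUC gives no warning. Correlated enzymes also substitute for one another, so different splits keep different survivors, and the intersection removes most of those. With AUC already at 0.97, reaching 0.98 was no reason to prefer round five.

Repeated pruning isn't always this costly, so count survivors per round and split, and see where the butyrate genes drop out. Disappearing across rounds means overpruning, while surviving in only some splits implicates the intersection.

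The main figure should come from the adjusted linear models. Rank all tested families by signed test statistic and run fgsea on pathways with about 10 to 500 members, at an FDR of 0.05. Overrepresentation of the 700 hits is the fallback, split by direction, with the tested families as background. The GC butyrate result goes alongside as independent support. Check which species carry those genes, since losing one abundant producer can shift many enzymes together.

The forest gets a small panel reporting the unselected 0.97, as the 0.98 was picked after seeing the scores. If you want a forest list too, go back to round one or two, choosing on list size as well as AUC, and report selection frequencies. Averaging Gini importance over about 20 forests per split helps steady the ranking. Alternatively, use Boruta, which aims to keep all relevant features.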